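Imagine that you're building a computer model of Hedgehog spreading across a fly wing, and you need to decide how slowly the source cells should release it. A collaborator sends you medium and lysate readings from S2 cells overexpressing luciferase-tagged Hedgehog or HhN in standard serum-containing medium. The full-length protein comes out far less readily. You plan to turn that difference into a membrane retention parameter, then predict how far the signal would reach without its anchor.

Your prediction could end up depending on your collaborator's bottle of serum. Why? Hedgehog uses cholesterol to cut itself into its mature form, and insect cells cannot synthesize it. When supply falls short, precursor stays inside, glowing in the lysate. Your model would blame the anchor for holding molecules that never received one.

So ask for new cultures before fitting anything. Both constructs should get water-dispersible cholesterol, starting at 1×, for five days before induction and all through expression. Have the lysates blotted, and adjust the dose until the processed share of Hedgehog, which we call f, levels off in healthy cells. If sterol was scarce, cleavage and full-length secretion will climb, while HhN secretion won't.

Then divide the medium/lysate ratio by f. Assuming equal brightness and no precursor release, that approximates release relative to mature protein. With half the lysate uncleaved, your original input would be about twofold too low.

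Even now, you have only a cell culture release ratio. HhN traffics differently, so your anchor parameter needs independent evidence.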